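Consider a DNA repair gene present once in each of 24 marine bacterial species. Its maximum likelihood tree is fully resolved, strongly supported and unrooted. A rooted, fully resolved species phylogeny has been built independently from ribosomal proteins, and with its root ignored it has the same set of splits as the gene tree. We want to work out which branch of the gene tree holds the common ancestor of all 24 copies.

Most people would reconcile every possible rooting at default costs and take the cheapest. We can derive whether that suffices from how gene trees arise.

A gene passed from parent to offspring branches whenever its host lineage does, reproducing the species tree. Losses, duplications and transfers disturb that pattern, so parsimony scores each candidate root as C = L + 2D + 3T, where the letters count those events.

When transfers or reconstruction errors scramble the topology, even the true root requires events, and false roots can undercut it. That is when one raises the transfer weight to 5 or, with substantial conflict, roots by minimal ancestor deviation.

Here, however, every species has one copy and all splits agree. Rooting on the branch corresponding to the species root makes the rooted trees identical, so C = 0. Any other branch creates a mismatch requiring at least one event, so C > 0. The minimum is therefore unique for any positive weights.

Run the default reconciliation and report its zero-cost root. Changing the transfer weight could not alter it.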